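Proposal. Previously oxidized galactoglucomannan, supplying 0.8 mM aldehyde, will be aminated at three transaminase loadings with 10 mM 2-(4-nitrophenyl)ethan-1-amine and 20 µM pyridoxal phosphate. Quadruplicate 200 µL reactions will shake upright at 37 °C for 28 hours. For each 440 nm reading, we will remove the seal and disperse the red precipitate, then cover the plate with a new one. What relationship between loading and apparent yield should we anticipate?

Review. Many readers will ask whether the donor could run out, but it exceeds the acceptor more than twelvefold, which is ample even though colour formation consumes some too.

My concern is that the quantity being measured leaves solution. Once that happens, a photometer responds to the size and whereabouts of the particles as well as to their mass. Any portion attached to a removable part of the vessel can also vanish from the record.

You should see faster reddening with more enzyme, but the opaque wells will not support a numerical relationship, and the error could have either sign. Colour removed on used seals would additionally depress the later points. You might conclude that extra enzyme buys nothing when it does, or pay for a loading that you don't need.

Please use the seal as the measuring surface. When the liquid is shaken against adhesive, this precipitate collects there in a transparent layer, with a quantitative response up to 1.0 mM product, which covers your range. Close every well tightly with optically clear PCR film, read a baseline, and incubate film side down at 600 rpm. Calibrate with 0.1–1.0 mM pyruvate, handled in the same way for about 24 hours. At each time point, turn the plate upright, average nine positions through the film, and invert it again. Delete the dispersal step, and specify that the first seal remains in place through the final reading.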